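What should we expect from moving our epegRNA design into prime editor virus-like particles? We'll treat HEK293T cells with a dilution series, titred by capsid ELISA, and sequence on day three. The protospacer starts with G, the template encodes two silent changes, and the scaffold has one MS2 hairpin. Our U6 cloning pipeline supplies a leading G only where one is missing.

Uncertain dosing is the common concern, but your titration takes care of it.

A pipeline that may alter guides for transcription's sake does catch my eye, since a small, transient dose can't compensate for a weakened component. In particles, a G added to make a 21-nucleotide spacer can reduce editing three- to fivefold at some sites, probably partly by hampering loading. That's why such spacers are kept at 20, either native or with the first base changed to G.

The penalty requires an extension, however, and your protospacer brings its own G, so the pipeline adds nothing. Expect editing to rise with dose towards a plateau whose height depends on the target. Run the design as it stands.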